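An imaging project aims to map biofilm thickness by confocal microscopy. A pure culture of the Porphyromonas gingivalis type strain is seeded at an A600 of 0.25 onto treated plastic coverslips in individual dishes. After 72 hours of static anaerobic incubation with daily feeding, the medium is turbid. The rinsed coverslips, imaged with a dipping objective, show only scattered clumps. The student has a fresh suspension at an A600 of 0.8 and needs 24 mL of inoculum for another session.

Question 1. Which detail would catch a specialist's eye?

The starting A600 of 0.25 is high for this organism alone on bare plastic. It seems a sensible head start for a slow anaerobe, yet dense inocula can yield less biofilm or none. Turbid medium above an almost empty surface suggests an attachment problem, so the student should try fewer cells before trying more. Clear medium would instead have prompted checks of viability and anaerobiosis.

Question 2. How should the next dishes be prepared?

They should start at 0.01, which is enough to establish even with daily medium changes. First, pre-reduce brain heart infusion containing hemin and menadione for at least 48 hours. The stock should be a 48-hour anaerobic culture, washed once in PBS and resuspended in that medium. Multiply the target A600 by the final volume and divide by the stock A600: 0.01 × 24 ÷ 0.8 = 0.3 mL. Add this to 23.7 mL of medium and dispense it over the coverslips. Incubate anaerobically for 72 hours, replacing roughly three-quarters of the liquid each day. Give one gentle PBS rinse before imaging.

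Question 3. How can the student confirm the choice?

A local check matters because the trend is an unquantified observation from a single laboratory. Nutrient exhaustion and loose layers that wash off are possible explanations, but neither is established. Seed at 0.003, 0.01, 0.03, 0.1 and 0.3, using three independent cultures. Select the density by crystal violet retained after rinsing, subtracting a medium-only coverslip. Cross-check with species-specific qPCR, bearing in mind that it includes dead cells and extracellular DNA. Repeat the series after any change of strain, medium, surface or duration.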